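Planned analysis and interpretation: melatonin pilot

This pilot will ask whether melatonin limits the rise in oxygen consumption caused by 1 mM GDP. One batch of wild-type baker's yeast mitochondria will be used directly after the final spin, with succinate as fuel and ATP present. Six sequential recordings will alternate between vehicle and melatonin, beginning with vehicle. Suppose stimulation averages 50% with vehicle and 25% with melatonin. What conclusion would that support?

GDP roughly doubles respiration in the earliest recording from such a batch, then adds only about a quarter. Vehicle values of 100%, 25% and 25% would average 50%, so the supposed gap could arise with melatonin doing nothing. Alternation cannot share one opening position between two groups.

The schedule will instead start with a separately reported, untreated recording. We will repeat vehicle at roughly 20-minute intervals until two successive responses match, then alternate conditions and end on vehicle. We will infer inhibition only if melatonin falls below vehicle responses that remain steady throughout.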